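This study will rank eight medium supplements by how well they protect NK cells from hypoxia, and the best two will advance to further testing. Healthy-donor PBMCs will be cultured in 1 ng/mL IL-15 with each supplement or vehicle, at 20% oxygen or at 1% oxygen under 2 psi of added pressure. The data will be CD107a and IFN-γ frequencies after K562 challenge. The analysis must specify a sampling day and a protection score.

Scoring will use day 3, when hypoxia suppresses both responses. By day 7, vehicle cultures show equal CD107a and higher IFN-γ in hypoxia, leaving no deficit to correct. After subtracting unstimulated background, each donor's score for each marker will be (hypoxic supplement − hypoxic vehicle)/(normoxic vehicle − hypoxic vehicle), reported with the underlying responses. Restored CD107a will not count as restored killing, because hypoxic enriched NK cells kill poorly on day 7 despite normal degranulation. The two supplements with the highest mean day-3 scores will advance to a direct target-death assay.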